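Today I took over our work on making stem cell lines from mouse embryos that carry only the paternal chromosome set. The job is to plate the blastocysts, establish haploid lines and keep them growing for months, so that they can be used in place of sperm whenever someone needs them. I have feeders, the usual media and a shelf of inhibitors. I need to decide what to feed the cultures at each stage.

These cells must keep their paternal H19 and IG-DMR methylation. One medium throughout would be simplest, but outgrowths started without serum fail to passage, and lines left in serum slowly lose those imprints even without a MEK inhibitor. So only the base medium will change. From plating onward, I will use feeders with 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. I will start in DMEM with 15% fetal bovine serum, then switch for good to serum-free N2B27 after one or two passages, checking both regions by bisulfite sequencing early and late.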